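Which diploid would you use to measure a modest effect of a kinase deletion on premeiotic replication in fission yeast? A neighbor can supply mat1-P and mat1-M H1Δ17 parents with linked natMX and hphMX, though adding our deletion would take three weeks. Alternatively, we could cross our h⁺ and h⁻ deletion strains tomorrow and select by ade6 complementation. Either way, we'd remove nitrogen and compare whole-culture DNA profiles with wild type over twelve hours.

The two routes differ in what their selection holds constant. When a small effect is read from a population average, any uncontrolled subgroup that resembles the phenotype competes with it. A shift in that subgroup's size can create a difference or cancel one.

Your quick route holds ploidy constant but leaves mat1 unstabilized. The resulting cultures include cells with only one mating type active, which should stay at 2C as though blocked, and cells that mate, which add high-DNA events. Their frequency is poorly known, so a modest kinase effect could be either invented or missed. Switching is the probable source, although the better-behaved strains also differ in how they are selected.

Spend the three weeks, and keep both features of your neighbor's system: H1Δ17 to stop switching, and double selection to demand both mat1 alleles. Introduce the kinase deletion into each parent using a third marker. Mate on malt extract agar, and streak the next day onto yeast extract agar with nourseothricin and hygromycin. Build your wild-type control from the same parents, and start every culture from a fresh colony, because overgrown ones may already be entering meiosis.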